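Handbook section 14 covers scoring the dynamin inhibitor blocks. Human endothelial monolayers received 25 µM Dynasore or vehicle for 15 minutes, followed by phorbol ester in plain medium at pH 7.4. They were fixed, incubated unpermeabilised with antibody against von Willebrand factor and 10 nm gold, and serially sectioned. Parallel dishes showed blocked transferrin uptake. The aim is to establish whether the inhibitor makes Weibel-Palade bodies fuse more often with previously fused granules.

A hasty reading would dismiss any increase as a labelling artefact and discard a valid comparison. That artefact arises when antibody is present during secretion and traps cargo, especially alongside an actin inhibitor, probably stalling membrane retrieval. These cells met antibody only after fixation, so it could not have altered fusion. Score them as usual.

1. Code the blocks, so that expectations cannot influence borderline calls.
2. Identify fused granules by their gold, because only externally accessible cargo is labelled.
3. Follow each through the serial sections and record clear membrane contact with another granule, since a single section can miss it.
4. Divide granules with contacts by all fused granules, because raw counts also depend on how much secretion occurred.
5. Subtract the vehicle fraction from the Dynasore fraction within each experiment. This estimates the inhibitor's effect, and no additional antibody arms are needed.

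Report an increase as consistent with impaired retrieval promoting cumulative fusion, as the transferrin control confirms that endocytosis was blocked. State that contact is a proxy for fusion.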